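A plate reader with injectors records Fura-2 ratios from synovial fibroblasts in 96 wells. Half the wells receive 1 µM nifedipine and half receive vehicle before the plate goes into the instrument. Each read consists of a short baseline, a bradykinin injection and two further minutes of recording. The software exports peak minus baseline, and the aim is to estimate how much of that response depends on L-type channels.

Consider how the exported number arises. A vehicle well rests at R₀ and peaks at P, giving P − R₀. Nifedipine can itself raise Ca²⁺ in some non-excitable cells. If it lifts the ratio by d and the peak is unchanged, the treated well gives P − R₀ − d. A channel block of size d gives exactly the same number.

Separating the two requires a pre-drug baseline. Because a transient could drain stores and then vanish, it also requires the entire wash-in. Fibroblast evidence is sparse, so measure this in your own wells.

1. Establish that a target exists. Exchange into 50 mM KCl, replacing equimolar NaCl, then add bradykinin. A response to bradykinin alone makes L-type involvement unlikely.
2. If KCl works, read fresh wells for two minutes, inject nifedipine or vehicle, and read briefly every 5–10 seconds for five to ten minutes.
3. Calculate d(t) = R(t) − R₀ from background-corrected ratios.

If d exceeds vehicle and noise, switch to a structurally unrelated blocker and test it likewise, since subtraction cannot refill stores. If it stays flat, inject bradykinin. Attribute a reduction to L-type channels only when KCl-evoked entry falls too.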